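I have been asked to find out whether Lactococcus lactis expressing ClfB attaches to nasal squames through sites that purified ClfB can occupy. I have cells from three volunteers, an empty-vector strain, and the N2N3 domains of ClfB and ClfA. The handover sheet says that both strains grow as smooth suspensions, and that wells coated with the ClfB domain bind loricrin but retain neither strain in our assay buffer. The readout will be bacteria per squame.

The standard move is to pretreat the squames with the adhesin's own domain, which can mislead if that domain self-associates. Bound protein may then catch bacteria through their adhesin, replacing the sites it covers and hiding inhibition. In that case I would need a different protein that shares the ligand.

Here, though, the immobilised domain is active and does not capture the ClfB strain. That is the very interaction a bridge would require, and it is absent in the buffer I will use. I will go ahead with ClfB as its own competitor.

I will divide each volunteer's cells among buffer, 6 µM ClfB domain and 6 µM ClfA domain as the nonbinding control. After 40 minutes at room temperature, I will wash and add bacteria for an hour at 37 °C, using the empty-vector strain for background. I will count at least ten squames per condition blind and calculate 100 × treated mean / buffer mean for each person. A drop with ClfB alone will mean ordinary competition, although it will not tell me which of its ligands is responsible.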